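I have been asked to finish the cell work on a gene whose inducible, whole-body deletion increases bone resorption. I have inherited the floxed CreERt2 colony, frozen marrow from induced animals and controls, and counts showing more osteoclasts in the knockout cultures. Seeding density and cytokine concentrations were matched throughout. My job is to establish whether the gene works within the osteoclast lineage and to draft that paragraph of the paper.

My first impulse is to thaw more vials, but what would that tell me? Every knockout vial came from a knockout body. If that body primed the precursors or shifted their proportions, I could reproduce the counts perfectly without the gene having any function in these cells. Matching the medium only controls what happens after harvest. The whole effect might have been settled beforehand, so I cannot even call these counts partial support for autonomy.

I need cells with a shared past that lose the gene on my bench. I will request Cre-positive floxed animals and Cre-negative littermates that have never had tamoxifen, and grow each animal's macrophages separately. Each batch gets divided between vehicle and 4-hydroxytamoxifen. I will try 300 nM for 72 hours and tune that against survival and deletion. Reporters can recombine more readily than the target, so I want genomic qPCR or a blot.

Only then will I add RANKL. I need a submaximal dose alongside our normal one to leave room for an increase, plus wells with just M-CSF. My readouts will be multinucleated TRAP-positive cells, TRAP in the supernatant and resorbed hydroxyapatite.

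For every mouse I will take treated minus vehicle. The Cre-positive average minus the Cre-negative average gives the intrinsic effect with the drug's own influence removed. I will set its confidence interval beside the inherited effect. A similar increase supports an intrinsic role. A tight interval around zero points towards other cells, while a wide one decides nothing. Even a clean negative could miss an early progenitor function or a signal my medium lacks, so lineage-restricted crosses would follow.

There is little evidence on how often carry-over happens, which is why I must test our gene. Meanwhile my draft will read: "Marrow from knockout mice formed more osteoclasts. This does not distinguish action within precursors from effects of their previous environment."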